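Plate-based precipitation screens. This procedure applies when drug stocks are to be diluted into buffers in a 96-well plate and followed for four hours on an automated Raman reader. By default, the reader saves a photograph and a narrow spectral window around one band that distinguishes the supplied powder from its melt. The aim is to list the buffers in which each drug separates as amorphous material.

1. Widen acquisition to the full range, including 2850–3100 cm⁻¹, and compare with the melt. An unlisted crystal form can match it within the default window.
2. Withdraw wet material at first turbidity and at four hours, because its state can change.
3. Rotate it between crossed polarizers, whatever the photograph shows. Spheres can harbor crystals.
4. Send material with birefringence or extra or sharper bands for diffraction, to confirm crystallinity.
5. List a buffer as giving amorphous drug only at times when the complete spectrum matches and order is absent.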